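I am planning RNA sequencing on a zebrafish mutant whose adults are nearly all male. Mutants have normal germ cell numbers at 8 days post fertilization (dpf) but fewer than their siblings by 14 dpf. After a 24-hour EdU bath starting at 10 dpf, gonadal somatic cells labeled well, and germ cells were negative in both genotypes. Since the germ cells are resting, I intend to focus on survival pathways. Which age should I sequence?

Reopen the proliferation question before choosing. At this age, EdU immersion can leave multiplying germ cells blank while their neighbors label, so your somatic signal cannot establish that they are resting. Labs differ on this, so check your sibling counts. If they rise across the exposure, the assay failed.

1. Fix closely staged mutants and siblings at 8, 10, 12 and 14 dpf.
2. Stain for Vasa and phospho-histone H3 (pHH3), which requires no uptake. Develop pHH3 with an HRP secondary and fluorescent tyramide, titrated against a no-primary control.
3. Image whole gonads at steps of 5 µm or less. Count every Vasa-positive cell with pHH3 throughout its nucleus, since scoring only metaphase and anaphase misses prophase.
4. Calculate 100 × positive germ cells / all germ cells per gonad. This relative index can reach roughly half in wild types at 10 dpf.
5. Record germ cell totals, and assess death with cleaved caspase 3.

Sequence at the earliest age when pHH3 or death differs. Totals may lag pHH3 by about two days, so choosing by cell number risks capturing mostly downstream effects.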